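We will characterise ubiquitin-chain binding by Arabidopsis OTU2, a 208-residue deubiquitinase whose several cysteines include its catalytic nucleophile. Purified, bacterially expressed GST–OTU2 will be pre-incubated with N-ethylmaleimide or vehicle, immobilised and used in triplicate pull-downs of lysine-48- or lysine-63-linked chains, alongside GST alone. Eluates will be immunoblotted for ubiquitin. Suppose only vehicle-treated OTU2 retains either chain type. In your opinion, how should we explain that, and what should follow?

Loss of binding after N-ethylmaleimide invites the explanation that the catalytic cysteine is needed to hold the chains. However, the reagent alkylates accessible thiols generally, and OTU2 has several. At the usual millimolar excess, modification of more than one is likely, and a single adduct on a binding surface, or one that loosens the fold, could abolish a pull-down. This alternative is large enough to explain the whole result. GST alone controls for background binding but cannot identify the responsible residue.

Even modification confined to the catalytic cysteine would not show that its thiol is required. The adduct places a bulky ring in the cleft that receives ubiquitin's C-terminus and could simply obstruct it. Deubiquitinases obtain much of their affinity from broader contacts with ubiquitin, which is why mutants lacking the nucleophile commonly still bind chains and may retain them better because cleavage stops.

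The supported explanation is therefore that OTU2 binds both lysine-48- and lysine-63-linked chains in an N-ethylmaleimide-sensitive manner, with no demonstrated requirement for the catalytic cysteine. The next step is to replace that cysteine with alanine or serine and repeat the pull-downs beside wild type, each with and without reagent, quenching the excess and confirming equal bait on the beads. The untreated mutant will most likely still bind, showing that the nucleophile is dispensable for binding. If treatment abolishes the mutant's binding, modification elsewhere is sufficient, and substituting the other cysteines can locate the site. If the mutant binds despite treatment, the wild-type loss reflects an adduct at the active site. Only loss of binding in an untreated, demonstrably folded mutant would support a direct requirement for that cysteine.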